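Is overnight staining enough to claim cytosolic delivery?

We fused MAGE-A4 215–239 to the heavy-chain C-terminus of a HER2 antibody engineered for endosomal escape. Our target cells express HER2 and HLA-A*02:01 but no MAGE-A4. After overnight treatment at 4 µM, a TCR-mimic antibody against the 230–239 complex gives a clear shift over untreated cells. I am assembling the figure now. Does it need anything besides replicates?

Yes, it needs a different fusion. Yours terminates exactly where the epitope does, which can let it occupy surface HLA without being internalized. Much of your shift could come from that.

Keep your upstream flank and continue the native sequence to about residue 252–255. This tail of 13–16 residues prevents external loading, so presentation requires the proteasome to make the final cut in the cytosol. Adding just a few residues is risky, because below seven you may lose the real signal too.

Those numbers rest on one other epitope, so make several lengths. Stain after 3 hours at 4 °C and, in separate wells, after 18 hours at 37 °C. Use the brightest construct that stains only in the warm condition.

Then check the route. An escape-deficient version should give baseline staining, as should HER2-negative cells with the same HLA, and TAP knockout should cut the signal substantially. In a T cell interferon-gamma assay, proteasome, ERAP1 or ER-to-Golgi inhibitors should nearly abolish activation without affecting the response to pulsed minimal peptide.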